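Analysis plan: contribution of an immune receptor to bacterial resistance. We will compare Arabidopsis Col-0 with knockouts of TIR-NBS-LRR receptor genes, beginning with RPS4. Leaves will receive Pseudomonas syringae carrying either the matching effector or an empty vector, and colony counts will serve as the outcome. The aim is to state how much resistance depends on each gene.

We will grow and infect the RPS4 comparison at 24°C, logged at leaf height. Its knockout can resist like wild type at 22°C yet be fully susceptible at 24°C, partly because Columbia's SNC1 gene compensates when cooler. Other receptors will be piloted at both temperatures, and no null result will be called redundancy before that retest.

Protection is mean log10 count with empty vector minus that with effector. Each gene's contribution is wild-type minus knockout protection, reported by temperature. Because laboratories' results are mixed, we will verify the window here, requiring that wild type stay resistant.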